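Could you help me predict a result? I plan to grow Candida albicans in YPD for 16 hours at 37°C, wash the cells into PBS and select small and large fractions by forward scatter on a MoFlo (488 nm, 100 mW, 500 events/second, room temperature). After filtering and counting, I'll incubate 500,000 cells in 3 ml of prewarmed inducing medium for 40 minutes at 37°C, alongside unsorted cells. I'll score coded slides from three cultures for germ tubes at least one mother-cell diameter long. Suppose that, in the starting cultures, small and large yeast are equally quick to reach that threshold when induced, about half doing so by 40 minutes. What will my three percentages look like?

After 16 hours in YPD, your yeast are at or near stationary phase, thick-walled and fairly stress tolerant. In the sorter, each experiences a pressure change, microseconds of blue light and a landing in the collection tube. To mimic a size effect, this would have to delay one fraction by several minutes more than the other. That is unlikely for unstained, walled cells receiving the same brief treatment.

The wait is much longer. Collecting 500,000 cells at 500 events per second takes at least 17 minutes, and roughly one and a half to three hours if each gate holds 10–20% of events. However, room-temperature PBS provides neither the warmth nor the nutrients to start germ tubes, and already quiescent cells should change little. Their clock effectively starts on entering warm inducing medium, at the same density in every tube. Keep the unsorted cells in PBS for the same period.

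I would expect about 50% for small, 50% for large and 50% for unsorted cells, with ordinary scatter between cultures. Large cells need a longer tube to qualify, but your premise already includes that, so sorting should not introduce a size difference.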